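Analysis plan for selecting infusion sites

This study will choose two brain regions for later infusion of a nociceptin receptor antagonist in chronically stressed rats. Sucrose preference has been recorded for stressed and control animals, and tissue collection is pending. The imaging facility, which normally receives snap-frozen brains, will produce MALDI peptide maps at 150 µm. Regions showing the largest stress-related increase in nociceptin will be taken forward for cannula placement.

Brain peptidases remain functional after freezing and can reduce nociceptin below detection, which would eliminate valid infusion sites. Whole, fresh brains will therefore undergo conductive stabilization at 95 °C, beginning a fixed interval of at most one minute after decapitation. A complete structure-preserving cycle in an evacuated holder will precede freezing and storage at −80 °C. We accept minor deformation at this resolution.

Because regional benefits are uncertain, a pilot must first show higher parent and lower fragment signals than in unheated tissue. Sites will then be ranked by group differences in root-mean-square-normalized nociceptin intensity.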